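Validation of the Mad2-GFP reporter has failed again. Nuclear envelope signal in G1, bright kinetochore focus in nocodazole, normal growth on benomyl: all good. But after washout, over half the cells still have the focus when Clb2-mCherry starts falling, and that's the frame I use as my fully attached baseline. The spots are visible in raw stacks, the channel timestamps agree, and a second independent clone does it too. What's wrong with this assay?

Your reporter is probably fine, and the likely problem is using the start of Clb2 loss to mean fully attached. It shows only that APC/C is active. Your controls and second clone argue against a faulty strain.

I'd consider three explanations, in this order:

- The cells are slipping. After a long arrest, this can happen in half or more of them despite washout. Reattachment can take an hour, and the arrest probably weakens as unattached kinetochores become fewer, letting APC/C switch on before the last one attaches.
- The remaining spot isn't an unattached kinetochore. Mad2 at a spindle pole or a bright patch of nuclear envelope can look much the same. Suspect this if untreated anaphase cells have a similar dim spot, and score intensity above that level.
- The early Clb2 fall isn't degradation. Bleaching, focus drift or the medium change can all lower mCherry. Compare with cells that stay arrested in nocodazole through a mock wash, correct for their decline, and require a sustained drop over three frames.

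Start with your existing movies. Take 20 to 30 cells and plot background-subtracted focus intensity alongside Clb2. Set a Mad2 threshold at 1.1 times the highest G1 value and score each cell when its sustained Clb2 decline begins: above indicates slippage, below indicates checkpoint satisfaction. Check that nearby thresholds give a similar answer, and count arrested or partially degrading cells separately.

Take your attached baseline from Cdc20-depleted cells without nocodazole. Moving it a few frames later is unsafe, because cells that slip can also lose the focus and divide.

Mad2 is only a proxy for attachment, so if it stays ambiguous, make validation strains with Mad2-GFP and a red kinetochore or pole marker, such as Mtw1 or Spc42. An unattached kinetochore usually lies off the spindle axis, away from the main clusters. If you need more cells that satisfy the checkpoint, try a shorter arrest and more thorough washing, but still score slipping cells separately.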